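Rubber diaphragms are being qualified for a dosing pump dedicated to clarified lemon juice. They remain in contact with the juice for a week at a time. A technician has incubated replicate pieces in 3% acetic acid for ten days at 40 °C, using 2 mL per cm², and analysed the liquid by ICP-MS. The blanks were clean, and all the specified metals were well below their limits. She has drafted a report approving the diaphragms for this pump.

Question 1. Under what circumstances could results like hers give false reassurance?

Answer. They could mislead if the rubber were going to meet dairy or alcoholic foods. Some elastomer formulations lose much more lead or nickel to 50% ethanol than to acid, so even a wide margin in acid does not cover those foods. One would then test in both liquids and assess each metal on its higher concentration.

Question 2. Does this pump call for that extra work?

Answer. It does not. The pump handles only clarified lemon juice, an acidic, aqueous food for which acetic acid is the appropriate simulant. Her ten-day incubation suits contact lasting more than a day, her blanks show no contamination, and no value is near enough to a limit to need repeating.

Question 3. What should happen to her report?

Answer. She should issue it as a pass for metal release. It should list the conditions, concentrations and quantification limits, and state that the finding applies to acidic, aqueous foods such as this juice.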